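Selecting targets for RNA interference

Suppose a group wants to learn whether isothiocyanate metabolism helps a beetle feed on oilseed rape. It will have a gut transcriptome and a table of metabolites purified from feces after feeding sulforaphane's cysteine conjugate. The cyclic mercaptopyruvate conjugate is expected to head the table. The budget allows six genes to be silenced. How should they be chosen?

Six aminotransferases would seem natural, because this 4-hydroxy product has lost the cysteine nitrogen. Yet that choice could miss the responsible enzyme entirely. Fecal extracts of cabbage stem flea beetles also contain a nitrogen-retaining 4-amino analogue, an unquantified part of which becomes the hydroxy product during purification. The analogue may arise by oxidation. Any other beetle needs its own check.

Begin with LC-MS of crude extract and a precursor-free diet control, seeking [M−H]− 295.025 ahead of 296.009 on reversed phase. Absence does not rule out prior conversion. If the lighter peak is present, feed [¹³C₃,¹⁵N]cysteine conjugate. Gains of four daltons for the amino form and three for the hydroxy form bring both to m/z 299, so use retention times. Reinject any isolated amino fraction over time to follow conversion.

Neither metabolite identifies a gene family. The first assay to try asks whether gut extracts need a keto acid or oxygen to form each product, allowing for oxidations that use no oxygen. Choose the six targets only after an enzyme assay distinguishes transamination from amino-group oxidation.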